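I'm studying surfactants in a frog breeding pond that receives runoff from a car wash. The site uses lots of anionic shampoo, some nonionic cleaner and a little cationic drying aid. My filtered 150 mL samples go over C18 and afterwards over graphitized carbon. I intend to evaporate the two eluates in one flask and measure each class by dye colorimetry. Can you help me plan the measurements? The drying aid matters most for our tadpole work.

That single flask is the detail to change. With shampoo in excess, anionics could mask your cationic drying aid entirely. The cartridges help by retaining anionics chiefly on C18 and cationics chiefly on carbon. Preserving that division also limits the false nonionic signal that cationics produce.

Use two flasks, and reconstitute each residue in a measured volume of water. Assay both for all three classes, with cartridge blanks. Afterwards, sum concentration times extract volume for each class and divide by 150 mL. Test for leftover masking by adding cationic standard to a replicate of each extract.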